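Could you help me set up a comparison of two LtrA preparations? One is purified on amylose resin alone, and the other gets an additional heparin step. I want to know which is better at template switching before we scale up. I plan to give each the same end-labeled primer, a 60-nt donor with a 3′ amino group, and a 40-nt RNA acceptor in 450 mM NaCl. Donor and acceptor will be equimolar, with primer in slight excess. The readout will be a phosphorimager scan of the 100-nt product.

Most people would first box the 100-nt band and choose the preparation with more counts. That could reward the wrong activity. LtrA, the Ll.LtrB reverse transcriptase, also switches onto a second donor molecule, at its end or internally, despite the amino group. The resulting cDNAs migrate at roughly 90–110 nt. They have been identified by sequencing clones, but how much of the band they make up remains an open question.

The most useful addition is a reaction without acceptor for each preparation.

1. Prepare four reactions at matched enzyme concentration, so that each preparation is tested on primed donor both with and without acceptor. Keep buffer, dNTPs and incubation time the same.
2. Load all four on one denaturing gel and measure the same region around 100 nt. Signal without acceptor is background, whether the enzyme got past the block or used broken or incompletely blocked donors.
3. If a control has appreciable signal, cut the band out of its matching complete reaction. Amplify the cDNA, clone it and sequence the clones.
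4. Map each read against primer, acceptor and the full length of the donor. You should be able to trace every segment and distinguish donor-to-acceptor junctions from donor-to-donor ones. Only acceptor-containing products count.
5. If you need percent switching, start by multiplying each band's intensity by the fraction of its reads that have a donor-to-acceptor junction. Treat the answer as provisional, since amplification and cloning may favor either kind of product.

If both controls are negligible, choose your preparation by band intensity. If either is appreciable, sequence that preparation's band or report its value as an upper bound, and do not pick a winner merely because one upper bound is higher.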